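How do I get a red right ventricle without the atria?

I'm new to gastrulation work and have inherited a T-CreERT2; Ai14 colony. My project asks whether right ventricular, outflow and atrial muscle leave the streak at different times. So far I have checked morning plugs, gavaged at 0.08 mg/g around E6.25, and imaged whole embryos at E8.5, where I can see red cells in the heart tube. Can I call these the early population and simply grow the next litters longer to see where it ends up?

The chance that a cell recombines depends on how much CreERT2 it makes during the whole time the drug is around. Your gavage works within two hours and lasts at least 24. That covers ventricular progenitors, which exit with low T, and the outflow and atrial progenitors, which exit soon afterwards with higher T. Grow those litters on and you should expect the later tissues to have something like three times the ventricular coverage. Your heart tubes can't reveal this, because the atria haven't formed yet.

The main fix is to ask which region stops being labelled first as you dose later. Here is how I'd set it up.

Replace overnight matings with a two-hour pairing, counted as E0. Stage some parallel litters by eye, because even these can range from early to late streak.

Stain streak-stage and bud-stage embryos in one batch for the oestrogen receptor domain, and quantify nuclear signal at fixed settings. If it climbs, expect late cells to be favoured. A flat or falling driver may behave differently.

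Check when recombination begins using nuclear Cre and PCR for the recombined allele. A dose given before T comes on tells you the minimum time the drug persists.

Then run the series, keeping your present dose time and adding E7 plus 7 hours and E7 plus 11 hours. Harvest at E12.5 and express red myocardial area as a fraction of each region's myocardium, comparing regions of the same heart. Whichever fades first left first. Don't interpret a low fraction as a small contribution, since recombination may just be inefficient.

For red ventricles with dark atria, switch to Foxa2-CreERT2 and dose at E6 plus 21 hours. You'll get roughly a tenth of the ventricular muscle and some empty hearts, plus label in outflow tract, endoderm and axial mesoderm. I wouldn't count on an E5 dose wearing off in time. It labels very little, and its selectivity is unproven, as is that of smaller doses.

The support for these times is fairly thin, and Cre level is only correlated with efficiency, so let your own staining and first litters guide you.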